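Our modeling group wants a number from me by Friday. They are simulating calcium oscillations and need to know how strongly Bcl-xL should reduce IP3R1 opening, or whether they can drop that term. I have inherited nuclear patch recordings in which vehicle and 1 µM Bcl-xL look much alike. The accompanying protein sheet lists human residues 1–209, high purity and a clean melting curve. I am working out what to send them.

I should tell them to keep the term undetermined until we have recordings with verified full-length Bcl-xL. Residues 1–209 omit the membrane anchor, and such protein can fold beautifully yet do nothing at doses where the complete protein inhibits. Entering zero could build a purification shortcut into every simulation. The activity of anchorless Bcl-2 offers no reassurance about its relative.

To get a usable number, I need residues 1–233, with intact mass confirming that the tail survived expression. I will check that 8–500 nM protein progressively suppresses liposome dye release driven by 100 nM Bax and 20 nM Bim. Then I will record at submaximal IP3 with 0.1, 0.3 and 1 µM protein, dividing each mean open probability by the vehicle mean. The old construct, purified anchorless Bcl-2 and liposome-validated, full-length K87D will run alongside.

Those ratios will apply only at the IP3 level tested, so I will also sample threshold and saturating levels. The channel evidence is sparse, and the anchor's role in cells is unestablished, so the modelers should explore a range of values.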